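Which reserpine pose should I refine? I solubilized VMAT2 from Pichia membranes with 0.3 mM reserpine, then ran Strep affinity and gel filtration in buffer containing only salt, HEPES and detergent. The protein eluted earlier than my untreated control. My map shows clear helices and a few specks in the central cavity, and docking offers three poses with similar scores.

Refining any of them could put drug into an empty pocket. Despite its irreversible reputation, reserpine added at extraction can be missing after drug-free columns. Earlier elution may mean a captured yeast complex and proves neither binding nor oligomerization, so identify the peak by mass spectrometry.

Purified VMAT2 can bind without a proton gradient. Give it 100 µM reserpine, in molar excess, for two hours on ice, then freeze. Experience varies between labs, so compare pocket density and conformation with your present map before building anything.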